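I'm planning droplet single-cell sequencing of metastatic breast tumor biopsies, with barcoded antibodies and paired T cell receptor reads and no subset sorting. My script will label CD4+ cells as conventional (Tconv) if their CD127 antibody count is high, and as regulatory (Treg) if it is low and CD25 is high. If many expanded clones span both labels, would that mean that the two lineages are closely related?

That result could partly reflect your labels. In breast tumors, CD25+CD127+ cells can resemble activated Tregs and share their clones, and your script counts them as Tconv just as a CD127 sorting gate would.

Use the antibody counts to define CD25−, CD25+CD127− and CD25+CD127+ groups. Compare their FOXP3, CCR8, LAYN and CTLA4 expression within each biopsy, though a Treg-like profile won't establish origin. Compute each patient's overlap with double-positive cells separate, then pooled into Tconv. A clear shift means that the result depends on your threshold rule. Report all three groups and both values.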